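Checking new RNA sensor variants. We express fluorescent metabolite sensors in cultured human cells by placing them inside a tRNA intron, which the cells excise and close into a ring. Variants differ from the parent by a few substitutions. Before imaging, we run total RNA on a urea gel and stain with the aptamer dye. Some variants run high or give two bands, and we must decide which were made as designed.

1. Record the pattern as unexplained. Substitutions can slow a circle without lengthening it, and a doublet can contain just one junction sequence.
2. Reverse transcribe parent and variant RNA and amplify with outward-facing primers, which capture the junction.
3. Sequence several clones per band, because bulk reads hide minor products.
4. Align each read to its own precursor, since gained or lost boundary bases reveal moved cuts.
5. If junctions match, record no detected splicing change. Folding or base modification becomes the leading explanation, although neither is proven.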